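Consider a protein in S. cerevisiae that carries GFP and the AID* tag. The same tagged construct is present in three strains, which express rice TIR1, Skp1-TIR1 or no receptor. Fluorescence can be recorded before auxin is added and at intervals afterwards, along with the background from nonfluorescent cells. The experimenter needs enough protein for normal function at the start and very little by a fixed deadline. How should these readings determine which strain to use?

Start with a simple balance. Protein is made at rate s and lost through ordinary turnover and dilution with rate constant k. Without a receptor, background-subtracted fluorescence F is proportional to s/k.

A receptor adds a rate constant b even without auxin, lowering the level to s/(k + b). The fraction lost is b/(k + b), so

leak = 1 − F(receptor)/F(no receptor).

Synthesis and brightness cancel only if the tagged construct is identical in both strains.

Auxin adds another rate constant, a. With K = k + b + a and r = (k + b)/K,

F(t)/F(0) = r + (1 − r)exp(−Kt).

Dividing by F(0) makes every curve start at one and hides the earlier loss. Leak and speed must therefore be measured separately.

The assembly argument and the fission yeast precedent suggest that tethering Skp1 raises both a and b. In budding yeast it can lower both. Expect plain TIR1 to cost roughly a third of the baseline and clear a nuclear target in tens of minutes. Expect the fusion to preserve the baseline but need two to three hours. The procedure follows.

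1. Express both receptors from the same medium-strength promoter, since strong expression promotes leak.
2. Tag a dispensable terminus, and consider a Cup1 cap on the degron's outer end to reduce leak.
3. Calculate leak without auxin.
4. Add 1 mM NAA in early log phase to all three strains, because NAA can lower fluorescence without a receptor.
5. Follow F(t)/F(0), every few minutes for nuclear targets with plain TIR1 and over several hours for cytosolic targets.
6. Keep the least leaky design that meets the deadline.
7. Compare tagged and untagged strains without auxin, since the leak ratio cannot reveal harm from the tag.
8. For production strains, test induction before and after the diauxic shift.

The model does not explain why the fusion is weaker, and that mechanism is unknown. The ranking rests on limited reporter evidence, so repeat these measurements for other species, fusion designs or TIR1 variants.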